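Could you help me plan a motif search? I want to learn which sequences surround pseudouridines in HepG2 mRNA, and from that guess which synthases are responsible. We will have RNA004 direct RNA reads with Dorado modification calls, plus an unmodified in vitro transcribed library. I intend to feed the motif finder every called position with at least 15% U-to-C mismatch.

That filter could shape your motif, since some fully modified sites scarcely miscall, possibly because of their surrounding sequence, although Dorado detects them. Findings vary between labs, so inspect both signals at known, highly modified HepG2 sites against your control. If Dorado alone is high, remove the filter. Strong mismatch can serve as support, while two weak signals call for a synthetic standard. Give the motif finder all nonvariant sites with at least 20 reference-matching reads whose Dorado occupancy reaches 20% after subtracting the control's rate for the matching 9-mer.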